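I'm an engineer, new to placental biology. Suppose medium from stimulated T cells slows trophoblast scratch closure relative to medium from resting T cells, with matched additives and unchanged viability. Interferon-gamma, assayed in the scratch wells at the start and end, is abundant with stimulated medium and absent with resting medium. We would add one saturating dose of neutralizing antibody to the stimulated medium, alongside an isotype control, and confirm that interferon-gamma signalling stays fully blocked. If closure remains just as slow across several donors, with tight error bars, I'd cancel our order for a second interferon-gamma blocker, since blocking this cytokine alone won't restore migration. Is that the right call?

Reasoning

What exactly is the claim? It is that blocking interferon-gamma alone won't restore closure. That is narrower than saying the cytokine plays no part, so I only need to ask whether this experiment could hide a real rescue.

Could the antibody run out, or act as a carrier that later releases the cytokine? In principle it could. But the dose is saturating, and you will confirm that signalling stays fully blocked. That also covers an early pulse of signalling, provided the block holds from the start.

Could the antibody itself slow the cells and cancel a benefit? Trophoblasts can handle IgG through Fc receptors, and antibody stocks may contain preservatives. A comparably formulated isotype control would show those effects. It would not mimic antibody bound to cytokine. But those complexes should be scarce, and they would have to offset the rescue almost exactly across donors. I find that unlikely.

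What about the reagents used to stimulate the T cells? They could affect trophoblasts directly, but the additives are matched. Could cell death explain the slow closure? Viability is unchanged. Could the stimulated medium be depleted of nutrients, or contain other inhibitors such as TNF? Yes, and the scratch could also reflect slower proliferation. But a second interferon-gamma blocker would not fix any of these if the pathway is already silent.

Is the negative result informative, then? The cytokine is present in the actual wells, its signal is abolished, and the defect persists with tight error bars across donors. Another blocker would repeat a perturbation that has already worked.

Yes, with that result I would cancel the order. I am confident that blocking interferon-gamma alone would not restore closure in this assay, although it might still act redundantly with other factors.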